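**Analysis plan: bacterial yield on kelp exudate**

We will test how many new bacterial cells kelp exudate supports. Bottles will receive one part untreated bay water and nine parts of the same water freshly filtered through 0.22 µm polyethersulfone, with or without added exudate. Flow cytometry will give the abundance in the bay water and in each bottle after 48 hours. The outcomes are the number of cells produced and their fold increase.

We will assume that the filtered medium carries 12% of the bay's prokaryote abundance, N, with 9-15% as a sensitivity range. The baseline is therefore N × (0.1 + 0.9 × 0.12), or about 0.21N. Counting only the inoculum would double the apparent fold increase and credit existing cells as new.

Because this default is approximate, we will count every bottle at time zero and use those values for the final analysis. Medium-only controls will track the passing cells, which are smaller than the inoculum's and differ in taxonomic makeup.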